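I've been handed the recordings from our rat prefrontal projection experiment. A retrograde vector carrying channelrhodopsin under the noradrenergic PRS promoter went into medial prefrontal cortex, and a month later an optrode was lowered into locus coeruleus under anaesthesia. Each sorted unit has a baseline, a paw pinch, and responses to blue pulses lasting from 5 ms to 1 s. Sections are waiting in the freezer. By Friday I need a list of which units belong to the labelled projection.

My reflex is to demand tight locking to 5 ms flashes, but would these cells reach threshold in time? Passive charging gives latency = −τ ln(1 − ΔV/(IR)). With a 36 ms time constant, 220 MΩ resistance and 10 mV to threshold, 300 pA takes 6 ms and 60 pA takes 50 ms. Retrograde expression is weak, so I'd be sorting by photocurrent and losing perhaps a third to a half of the excited cells.

Could late spikes be synaptic? That seems unlikely, since activating these neurons appears to inhibit their untransduced neighbours.

So the 1 s pulses decide. I'll compare each pulse's spike count with the preceding second and tag consistent increases (paired permutation test, p < 0.01) whose evoked and spontaneous waveforms match. Flat or inhibited units are untagged if nearby responses show that light arrived. Latency and jitter get reported but cannot overturn a tag.

The evidence against indirect excitation comes from young rat slices, and labs disagree. I'll check that expression stays within dopamine β-hydroxylase-positive cells and request collision tests in the next animals.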